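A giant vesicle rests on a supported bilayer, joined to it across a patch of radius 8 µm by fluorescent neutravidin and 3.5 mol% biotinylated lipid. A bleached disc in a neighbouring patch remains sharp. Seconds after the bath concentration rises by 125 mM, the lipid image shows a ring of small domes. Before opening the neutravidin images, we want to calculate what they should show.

Begin by including stretch in the bond's chemical potential. Neglecting crowding, μ = kBT ln c + kδ²/2, where kBT is thermal energy, c is bond density, k is stiffness and δ is extension. Bleaching probes only the thermal term. Under a dome, the elastic term dominates and its gradient drives intact bonds away, so absent recovery cannot justify predicting uniform brightness.

Setting μ uniform gives c ∝ exp(−kδ²/(2kBT)). Bonds therefore vacate regions stretched much beyond √(kBT/k), making each dome dark. Multiplying that extension by ck gives the opening pressure, roughly c√(k·kBT).

Balancing flow along the gap against membrane permeation gives a length √(αz/K), where α is Darcy mobility, z is gap height and K is water permeability. Crowding lowers α, shrinking the holes and their distance from the edge. This scaling has only qualitative experimental support.

Finally, conserving bonds gives I/I₀ = A₀/A, for background brightness I and adhered area A. Because the patch expands by roughly the blister area, brightness changes little. Conservation is thinly tested, so verify that background-subtracted I times A stays constant in early frames, allowing for photobleaching.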